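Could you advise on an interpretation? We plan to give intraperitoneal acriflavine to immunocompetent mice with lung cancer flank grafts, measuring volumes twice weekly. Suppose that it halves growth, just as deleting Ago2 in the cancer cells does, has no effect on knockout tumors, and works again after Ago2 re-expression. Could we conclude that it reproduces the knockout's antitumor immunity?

Your deletion is confined to one cell population, while your drug travels through the whole animal. Interventions with such different reach can produce the same endpoint by different routes. Here the drug also meets leukocytes and their precursors, so you could report immune stimulation while actually suppressing infiltration. Your controls tie growth to Ago2 but say nothing about immunity.

Ago2 deletion can triple tumor leukocytes and require T and B cells, whereas acriflavine can halve leukocytes and work without those cells. The cause is unproven and other labs' results are mixed, so check your own model.

Compare drug with vehicle, and knockout with wild type, in both normal and Rag2-deficient mice. A benefit that persists undiminished in the deficient hosts doesn't need adaptive immunity. Also count CD45+ cells per milligram around treatment day five. Make your claim only if both immune dependence and direction of infiltration match.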